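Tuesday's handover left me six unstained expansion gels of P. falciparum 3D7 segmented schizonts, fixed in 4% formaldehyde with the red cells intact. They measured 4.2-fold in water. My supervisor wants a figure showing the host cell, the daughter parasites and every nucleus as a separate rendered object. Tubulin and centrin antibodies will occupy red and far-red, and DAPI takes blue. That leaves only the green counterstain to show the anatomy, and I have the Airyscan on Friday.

Most people would start with DyLight 488 NHS ester in plain PBS, reasoning that BSA would mop up the dye. That would give me prominent rhoptries and centriolar plaques but poor outlines. For this figure I want 3% BSA in the staining tube as well as the block, since that is what makes the host, parasite and nuclear membranes stand out.

After primaries, then, I'll use 10 µg/mL dye in BSA/PBS alongside secondaries and DAPI, rocking under foil for 2.5 hours at room temperature. Three ten-minute PBS-Tween washes and re-expansion in water come next.

On Friday I'll image at 0.25 µm intervals and take the green signal away from the blue. That should pull neighbouring nuclei apart enough for automatically thresholded surfaces, though I must look for joined, broken or hollowed ones. Any DNA volumes get divided by 4.2 cubed, roughly 74.

This isn't widely tested, so gel one gets halved, with one half per diluent. I'll commit the other five only if the BSA half shows cell edges and a rim on each nucleus.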